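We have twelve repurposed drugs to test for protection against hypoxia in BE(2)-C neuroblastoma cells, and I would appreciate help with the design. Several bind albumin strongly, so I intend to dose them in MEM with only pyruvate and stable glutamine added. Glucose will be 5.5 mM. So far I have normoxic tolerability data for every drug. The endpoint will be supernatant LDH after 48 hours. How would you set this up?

Keep 10% fetal calf serum in the dosing medium, despite the albumin binding. Leaving it out can erase most of the damage you hope to prevent. The likely explanation is that serum keeps translation running, pushing ATP demand beyond what glycolysis can deliver.

1. Establish how BE(2)-C behaves. Compare full serum with none, under hypoxia and normoxia, after 24, 48 and 72 hours. Only one line underpins this advice, and other cells differ, with some non-neuronal tumour lines dying more readily in low serum.
2. Adopt an exposure that injures clearly without killing everything, and avoid starving the cells beforehand.
3. Deoxygenate fresh complete medium for about 15 hours in 95% N₂/5% CO₂. At the start of hypoxia, give 500 µL per well of a 24-well plate, containing drug, vehicle or 5 µg/mL cycloheximide as the protective reference.
4. Report 100 × (sample − blank)/(maximum − blank), using matching cell-free medium and separate Triton lysates for every condition.
5. Assay protein synthesis for each hit, since drugs that suppress it are expected to protect.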